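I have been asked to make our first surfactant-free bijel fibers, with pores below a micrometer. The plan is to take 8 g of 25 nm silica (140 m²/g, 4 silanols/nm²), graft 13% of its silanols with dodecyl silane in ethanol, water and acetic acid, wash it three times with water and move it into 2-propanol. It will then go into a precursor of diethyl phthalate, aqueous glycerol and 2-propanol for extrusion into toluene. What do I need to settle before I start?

The silane is easy: 0.12 mmol/g makes 0.96 mmol. What needs thought is the gap between washing and changing solvent. Three washes sound thorough, but they will leave my dispersion near pH 3. Carried straight into 2-propanol, those particles give uneven fibers with pores up to about 10 µm, roughly ten times what I can get at pH 8.

So while the silica is still in water, I will add 0.1 M NaOH to pH 8, going slowly because silica dissolves above pH 10. Then I will centrifuge and redisperse twice in 2-propanol, finishing at 30–40 wt% solids.

Could contact angles on dried films tell me whether to bother? No, they hardly move between pH 3 and 9. If, as seems likeliest, the base works by giving the particles extra negative charge that survives in the alcohol, those angles miss the property that counts. I will image the fibers by confocal microscopy from center to edge instead, expecting some aligned water cavities even in a good batch.

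Into the protocol goes a new line: set pH 8 before any 2-propanol is added.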